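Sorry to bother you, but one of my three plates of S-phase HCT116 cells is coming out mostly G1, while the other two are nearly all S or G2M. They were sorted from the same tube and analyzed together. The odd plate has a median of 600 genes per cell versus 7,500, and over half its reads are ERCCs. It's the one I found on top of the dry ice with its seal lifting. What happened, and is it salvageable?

That plate most likely thawed or partly dried out under the lifting seal, and its RNA degraded. I would exclude it, as it isn't salvageable for cell-cycle analysis. The high ERCC fraction means very little cellular RNA reached the libraries. The G1 calls are an artifact, because scorers such as Seurat assign G1 whenever they find neither an S nor a G2/M signal.

Before repeating it, use your existing data to distinguish three possibilities:

1. Warming and degradation are by far the likeliest. Look for short cDNA on any saved traces, stronger 3' bias if the protocol is full length, and worse wells near the lifted edge. Next time, use foil rated for -80°C, roll it down firmly, spin and freeze immediately, and bury the bagged plate in dry ice.

2. The sort may have missed the lysis buffer, which also gives ERCC-rich libraries. Affected wells would resemble your no-cell controls, often in rows or a gradient. Check alignment before each plate by sorting onto a sealed one.

3. Reverse transcription or amplification may have been poor, perhaps after evaporation. This is less likely because it hurts ERCCs too. If you detect about as many ERCC species as on the good plates, the chemistry worked. Otherwise, test the reagents on 10 pg of control RNA.

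Deeper sequencing, reamplification and batch correction won't restore missing molecules. You can apply the same quality thresholds to all three plates, say over 4,000 genes and under 10 to 20% ERCC reads, but a handful of survivors is rarely worth the possible bias.

Rerun normalization and phase scoring on the two good plates, since the bad one influenced both. Some calls may shift, and because these scores are relative, trust your sort gate over the labels in a pure S population. If two plates give you enough cells, record the exclusion and carry on. If not, sort a replacement and a spare.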